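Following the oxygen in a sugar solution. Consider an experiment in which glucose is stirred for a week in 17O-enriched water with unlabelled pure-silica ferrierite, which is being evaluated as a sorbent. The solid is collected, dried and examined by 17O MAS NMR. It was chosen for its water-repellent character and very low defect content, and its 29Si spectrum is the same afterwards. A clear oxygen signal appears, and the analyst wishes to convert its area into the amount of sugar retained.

The sorbent itself becomes labelled, so the total area overstates the sugar. Liquid water exchanges oxygen with pure-silica zeolites despite hydrophobicity and undetectable silanols, often leaving diffraction and 29Si spectra almost unchanged. A week of stirring can replace roughly 10–50% of framework oxygen, with ferrierite near the low end. Since preparations vary, run a sugar-free blank with identical water enrichment, duration, stirring and drying. Compare short-flip-angle intensities per milligram of zeolite to establish the framework contribution, and assay the sugar independently if that background dominates.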